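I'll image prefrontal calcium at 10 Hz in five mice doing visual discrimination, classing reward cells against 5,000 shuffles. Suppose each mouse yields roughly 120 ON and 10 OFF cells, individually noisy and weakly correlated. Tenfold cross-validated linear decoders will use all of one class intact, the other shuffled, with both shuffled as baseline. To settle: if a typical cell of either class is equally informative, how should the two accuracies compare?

Consider a single neuron through the session. It idles between trials, raises or lowers its firing when reward arrives, and passes that change to a calcium signal lasting several frames. As the minutes pass, the mouse becomes sated and the indicator bleaches, so the response may weaken. Both classes are recorded over the same trials, however, and their information per cell is stipulated to be equal. Drift would have to erode ON responses severalfold more than OFF responses to cancel their numerical advantage, which is unlikely in an engaged animal.

What differs is the company each cell keeps in the decoder. An ON cell's noisy report is pooled with about 119 others, whereas an OFF cell has only nine companions. With independent noise, discriminability grows as the square root of cell number, giving the ON population about a 3.5-fold advantage. As a rough illustration, a single-cell d′ of 0.3 gives about 95% accuracy from 120 cells and 68% from 10 on a balanced binary task. Shuffling the other class keeps the number of inputs equal, but not the number carrying signal. The OFF decoder must also learn to ignore 120 useless inputs, which can cost further accuracy with limited trials.

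Shared fluctuations could limit the benefit of pooling, but they would have to be strong to erase it. With a uniform noise correlation of 0.02, the same illustration gives roughly 81% against 67%. Both decoders could instead reach ceiling, but individually noisy cells make that unlikely for a group of ten.

The ON-intact decoder should therefore be clearly more accurate, with the OFF-intact decoder closer to the shuffled baseline, even though the cells are equally informative. To compare the classes per cell, repeatedly draw 10 ON cells within each mouse and decode from those alone against the 10 OFF cells alone. Those accuracies should be similar.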